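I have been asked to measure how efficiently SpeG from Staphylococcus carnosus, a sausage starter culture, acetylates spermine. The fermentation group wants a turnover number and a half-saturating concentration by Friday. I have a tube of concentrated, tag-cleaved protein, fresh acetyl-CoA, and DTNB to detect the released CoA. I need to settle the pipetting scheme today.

Most people would dilute the protein in plain buffer and add it last. That could cost me roughly a thousandfold in apparent efficiency and make the curve sigmoidal, possibly because spermine primes SpeG at a site between subunits. So I will include spermine in every dilution, count the carryover, pre-incubate at each test concentration, and start with acetyl-CoA. I will lengthen the wait until rates stop changing. Since the benefit is uncertain for this homolog, I will also run unprimed enzyme under otherwise identical conditions.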